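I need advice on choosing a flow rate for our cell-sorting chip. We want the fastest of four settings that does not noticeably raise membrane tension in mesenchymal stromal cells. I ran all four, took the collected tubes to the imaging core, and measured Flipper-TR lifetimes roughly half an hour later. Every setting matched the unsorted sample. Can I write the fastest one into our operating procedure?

Hold off, because half an hour is long enough for a stretched membrane to relax. Repeat the comparison with cells fixed as they emerge, which can preserve an elevated lifetime until you reach the core.

Stain the living suspension first with 1 µM Flipper-TR at 37 °C for 40 minutes. At each setting, collect briefly into paraformaldehyde at 4% final concentration. Above all, keep the time from chip to fixative short and matched, counting the tubing, or slower flows will get extra recovery. Leave samples for 15 minutes at room temperature and rinse twice.

Process unsorted cells and ten-minute recovery aliquots identically. Add cells in full-strength PBS and cells still swollen in half-strength PBS, since experience with this approach is narrow.

Image equators on poly-L-lysine glass at a consistent interval, fit two exponentials, and compare the photon-dominant lifetimes.

Choose the fastest setting whose shift from fixed unsorted cells, including its uncertainty, stays within a tolerance set beforehand. That relative comparison counts only if the swollen control reads above its isotonic partner. If it does not, shorten the delay or image live before deciding.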